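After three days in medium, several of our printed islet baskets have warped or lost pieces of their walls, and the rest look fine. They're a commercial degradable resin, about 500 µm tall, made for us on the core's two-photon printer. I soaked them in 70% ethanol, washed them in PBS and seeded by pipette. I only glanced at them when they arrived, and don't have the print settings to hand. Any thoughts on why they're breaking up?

My best bet is the ethanol soak. Many degradable resins swell in 70% ethanol and then shrink back in PBS, which can warp thin walls or start cracks that open over the following days. Baskets that were slightly undercured would suffer most, which could explain why only some failed.

The next possibility is that those baskets arrived weak or damaged, through low exposure, poorly joined layers or drying. Breaks along straight lines or at the same height point that way, and the fix is for the core to increase the dose or overlap, or post-cure them. If they used a low-magnification objective and the breaks follow the layers, ask them to try closer layers first, as extra dose alone may not join them. Pipetting can also chip walls, usually at the rim, so use a wide-bore tip, let the islets settle by gravity and change medium from the side of the well. Ordinary degradation is less likely at three days unless this is a fast-degrading grade, and I'd expect it to soften or thin all the baskets.

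To separate these, photograph some unused baskets, then put half through your ethanol soak and leave half untreated, with at least four in each group. Keep both in medium at 37 °C without cells, and photograph them after washing and daily for three days. Flaws at the outset implicate printing or transport, and damage only after ethanol implicates the soak. If both groups fail, suspect undercuring or degradation, and if neither does, look to seeding or the cells.

Meanwhile, send the core pictures and ask for the resin name, its recommended sterilisation, whether the baskets were post-cured and whether they all came from one run. For your next attempt, inspect each basket first and ask about UV disinfection in sterile PBS, checking sterility on a spare. If you need ethanol, keep it to about 10 minutes, step down through 50% and 25% into PBS, and never let them dry. A day in medium before seeding will reveal weak ones before you commit islets. If failures continue, ask for thicker walls or a slower-degrading resin.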